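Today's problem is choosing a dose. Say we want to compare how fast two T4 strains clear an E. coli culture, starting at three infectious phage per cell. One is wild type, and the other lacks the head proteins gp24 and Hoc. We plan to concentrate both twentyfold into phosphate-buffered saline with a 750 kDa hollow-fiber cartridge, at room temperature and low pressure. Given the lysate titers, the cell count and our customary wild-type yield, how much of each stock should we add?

You will be tempted to multiply each lysate titer by twenty and apply the customary yield. But T4 lacking gp24 and Hoc loses more infectivity in this treatment than wild type does. You would underdose the mutant's flask and could mistake the delayed clearing for slower phage growth.

So find out what survives before you commit the lysates. First, take four small portions of each strain. Let one stand. Dilute the second at least a hundredfold in the saline. Send the third through the cartridge with the real pressure, flow and number of pump passes. Centrifuge the fourth, filter it at 0.22 µm and run it over Sepharose 4B. This size-exclusion column delivers infectious mutant phage in diluted form, and whether it delivers more of them is something you must measure. Keep time and temperature equal throughout.

Second, run replicate plaque assays on all inputs and outputs that same day. Include a cartridge rinse and the permeate, which is the liquid that crossed the membrane.

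Third, and this matters most, count totals. Recovery is output titer times output volume, divided by input titer times input volume. If a twentyfold concentration merely doubled the titer, you would have kept one phage in ten. Set the mutant's recovery beside the wild type's.

Fourth, act on the pattern. If the standing sample drops, work faster or colder. If saline alone does harm, the first alternative to test is phosphate-free saline with 5–20 mM calcium chloride. Substantial phage in the permeate calls for a sound or tighter membrane, and phage in the rinse calls for a flush. For other losses confined to the cartridge, try reducing flow, or use the column if it does better. When both methods lose phage but saline is harmless, investigate clumps and sticky surfaces.

Finally, prepare both stocks by the route your measurements favor and titer them. Add to each flask a volume equal to three times its cell number divided by that stock's measured titer.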